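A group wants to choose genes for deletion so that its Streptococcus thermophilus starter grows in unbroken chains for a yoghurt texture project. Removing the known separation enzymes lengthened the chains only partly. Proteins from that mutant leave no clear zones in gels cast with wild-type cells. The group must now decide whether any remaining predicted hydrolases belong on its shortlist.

The shortlist depends on what these gels can detect.

Stain marks retained wall, so clearing requires fragments to leave. A fragment leaves only when all its attachments are severed. In a simplified model with n attachments, each cut independently with probability p, the chance of release is pⁿ. Weak enzymes have small p and release almost nothing. Lowering n should therefore expose them.

However, p depends on wall chemistry. Switching strains can lower it, and stripping polymers can move it either way. The procedure follows:

1. Obtain a less cross-linked derivative of this starter, such as a penicillin-binding protein mutant, and verify an increased muropeptide monomer-to-oligomer ratio.
2. Wash and autoclave exponential cells, then acid-strip and rewash half.
3. Cast each preparation separately at 0.2% weight/volume, alongside matched parental gels.
4. Run supernatants and extracts, renature for 72 hours, and stain with methylene blue.
5. Shortlist all hydrolases that mass spectrometry finds at band positions, then verify by deletion and complementation.

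Cross-linking is a likely explanation with narrow experimental support, which the parental gels help check. Blank lanes exclude no gene.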